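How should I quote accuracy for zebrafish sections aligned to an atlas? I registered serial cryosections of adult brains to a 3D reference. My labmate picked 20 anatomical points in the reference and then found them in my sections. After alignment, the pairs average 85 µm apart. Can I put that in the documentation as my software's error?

Hand-placed landmarks carry the annotator's error, which can be several times the software's. Repeat marking misses her consistent mistakes.

Reslice your atlas obliquely, then shift, rotate and warp the slices, saving the true section-to-atlas mapping G. Alter the contrast and register with unchanged settings to get T. Have her mark the unregistered stack blind, choosing sections herself.

For atlas landmark a, true stack position s and mark h, report annotator error |G(h) − a|, algorithm error |T(s) − G(s)| and combined error |T(h) − a|. Simulation flatters the algorithm, so say that, and label your 85 µm as combined error.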